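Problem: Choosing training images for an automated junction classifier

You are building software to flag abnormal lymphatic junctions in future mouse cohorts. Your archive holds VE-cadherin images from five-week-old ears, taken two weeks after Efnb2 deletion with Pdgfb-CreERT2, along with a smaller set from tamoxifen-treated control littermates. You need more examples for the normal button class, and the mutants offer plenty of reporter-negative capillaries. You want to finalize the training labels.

**Action.** Build the normal class only from control littermates, imaging more if necessary. Reporter-negative capillaries can develop disorganized buttons within two weeks when their collectors are severely disrupted, even in otherwise unchallenged mice. Labeling them normal could teach the software to accept the defects it should flag.

**Procedure.** Separate capillaries from collectors using blind ends, valves and position, as mutant collectors may express LYVE1. Derive normal ranges for button length, spacing and orientation from the controls. Have a blinded reader label mutant capillaries against those ranges, and record collector condition separately. Give collectors their own classifier, because discontinuous junctions are pathological there. Split training and test sets by mouse.

**Verification.** Review flagged reporter-negative capillaries by eye before dismissing them as false positives. Do not label them all abnormal either. This effect rests on juvenile ear images alone, and the proportion of junctions involved is unknown.

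**Later use.** Capillary flags in a pan-lymphatic knockout do not show that the gene acts locally. That requires capillary-restricted or sparse deletion with healthy collectors.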